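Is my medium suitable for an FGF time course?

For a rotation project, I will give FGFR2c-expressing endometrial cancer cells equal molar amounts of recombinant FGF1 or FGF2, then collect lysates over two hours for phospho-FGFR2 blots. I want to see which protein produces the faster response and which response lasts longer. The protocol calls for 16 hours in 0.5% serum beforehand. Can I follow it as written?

Yes, low serum suits this experiment.

The time to question that step is when you are asking whether cells activate the receptor by themselves. A night of starvation can deplete their own FGF2 and quiet the receptor, concealing a probable autocrine loop. Not every lab sees such a loss, so people with that question need to compare ligand and phosphorylation in their own cells with and without starvation.

You are timing responses to proteins that you supply. Losing basal activity takes away nothing you are trying to measure, and starved cells remain strongly responsive to added FGF2. In 10% serum, the receptor can be about as phosphorylated before FGF2 addition as afterward. Whatever produces that background, it would make the rise and decay harder to follow.

Starve every well for the same period, keep heparin sulphate equal between treatments, and collect a time-zero sample and matched controls without ligand. Normalize phosphorylated receptor to total receptor, and plot the change over time. Go ahead with your 16 hours in 0.5% serum.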